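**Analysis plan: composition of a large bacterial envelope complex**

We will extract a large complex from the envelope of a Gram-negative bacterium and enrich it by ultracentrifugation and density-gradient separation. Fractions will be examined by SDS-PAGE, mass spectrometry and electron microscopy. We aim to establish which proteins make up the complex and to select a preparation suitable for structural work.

The most abundant proteins in a gradient fraction need not belong to the complex it contains. In at least one Porphyromonas gingivalis strain, OmpA-like proteins swamp PorK/N rings under a protocol with lysozyme before lysis, whereas the rings dominate under one that digests and washes afterwards. We will therefore identify bands by mass spectrometry before assigning subunits.

If OmpA-like proteins overwhelm our target, we will pilot the second approach on a small sample, since its value for other complexes has yet to be shown. We will lyse in 1% dodecyl maltoside, clarify, and pellet at 142,000 × g for 40 min. The pellet will receive 0.5 mg/mL lysozyme for 15 min at 37 °C in Tris with 1% dodecyl maltoside, 500 mM NaCl, 5 mM EDTA and protease inhibitors, and will then be pelleted again.

Equal proportions of both pellets and the final supernatant will share one gel, with the target followed by immunoblot. If contaminants persist, we will try longer digestion or another detergent. If the target is lost or clipped, we will try cooler incubation or a gentler buffer. We will commit the full batch once contaminants enter the supernatant and the target remains full-length in the pellet.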